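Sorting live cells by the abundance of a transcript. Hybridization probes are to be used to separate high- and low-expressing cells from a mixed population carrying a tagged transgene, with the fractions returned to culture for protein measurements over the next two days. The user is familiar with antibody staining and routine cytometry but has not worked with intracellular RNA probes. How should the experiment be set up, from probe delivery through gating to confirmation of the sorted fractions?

I would electroporate a nuclease-resistant molecular beacon against the tag, with an unquenched reference dye, and sort on the ratio of the two. Unlike antibody, unbound probe cannot be washed away, so the reference corrects for loading. A 2'-O-methyl backbone avoids RNase H cleavage of the transcript, and tandem target repeats in the 3' UTR greatly improve sensitivity.

Titrate probe from about 0.1 to 1 µM using the line's usual electroporation settings, choosing the lowest dose that gives full separation from loaded parental cells. In some lines, higher doses of these beacons can raise the tagged mRNA and its protein by the next day, probably by stabilizing the transcript, which would inflate your protein measurements. Wash, allow recovery in warm medium, and pilot readings at one to four hours. Include unloaded cells, a nontargeting probe and single-color controls.

Gate on live singlets, then a narrow band of reference intensity. Set background with loaded parental cells and collect the top and bottom 10 to 20 percent by ratio, remembering that the bottom may include nonexpressers. Use a 100 µm nozzle and collect into serum-containing medium, keeping an unselected, sorted sample too.

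Reanalyze an aliquot immediately and confirm enrichment by RT-qPCR, using an amplicon away from the probe site. Measure protein after sorting and at 24 and 48 hours, repeating the qPCR because fractions can drift together. The safe dose varies, so in the pilot, compare loaded cells with cells electroporated without probe at both times, and lower the dose if mRNA or protein rises.

If separation is poor, a coexpressed fluorescent protein is an easier live proxy, while flow FISH is more sensitive but requires fixation.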